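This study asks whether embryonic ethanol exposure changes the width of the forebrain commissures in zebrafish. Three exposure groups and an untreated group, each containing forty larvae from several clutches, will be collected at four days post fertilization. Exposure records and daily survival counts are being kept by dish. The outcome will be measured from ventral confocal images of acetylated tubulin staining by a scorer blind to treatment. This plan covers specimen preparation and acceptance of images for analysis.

The customary first choice would be paraformaldehyde fixation followed by removal of the eyes, jaw and gills with forceps. For 160 larvae, that would take some thirteen hours. We will instead isolate brains in batches using trichloroacetic acid (TCA) and collagenase. This must be settled before collection, because cross-linked, paraformaldehyde-fixed tissue cannot be assumed to separate in the same way.

**Preparation.** Larvae from each dish will be anesthetized and fixed together overnight at 4°C in 2% TCA in PBST (phosphate-buffered saline, PBS, with 1% Triton X-100). Following several PBST washes, they will be rocked under observation in 1 mg/mL collagenase in PBS for 10–20 minutes. Repeated PBST washes will end digestion when bodies begin to separate, and no later than 20 minutes. Brains will be released by gentle swirling in a dish of PBST and collected.

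**Staining.** Without methanol or proteinase K treatment, brains will be blocked for one hour in PBST containing 5% normal goat serum and 2% bovine serum albumin. Anti-acetylated tubulin at 1:1,000 and secondary antibody at 1:500 will each be applied overnight at 4°C, with washes between. Specimens will be mounted in PBS in layered electrical-tape wells and rolled ventral side up by moving the coverslip.

**Validation.** Support for this preparation is qualitative, and its quality relative to dissection has not been measured. Spare exposed and untreated larvae will first be digested at room temperature for 10, 15 and 20 minutes. We will select a time that leaves the forebrain attached and control commissures continuous, shortening it if brains fragment.

**Analysis.** Intact brains per starting larva will be reported by group, since unequal losses could bias the comparison. Widths will be compared with the dish as the experimental unit. All landmarks will come from fluorescence, because TCA obscures bright-field morphology. Additional antibodies will require checking against paraformaldehyde-fixed controls.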